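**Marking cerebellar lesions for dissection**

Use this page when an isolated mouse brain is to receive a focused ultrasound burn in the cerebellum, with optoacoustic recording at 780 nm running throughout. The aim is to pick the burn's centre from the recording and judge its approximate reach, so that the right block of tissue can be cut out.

Locate the burn by its interrupted signal rise.

1. Check a few sites histologically, including one warmed harmlessly, because results differ among labs.
2. Find traces that climb and then fall before switch-off. The core does this, while its surroundings sometimes gain more.
3. Fit exponential heating curves to focus-shaped shells during sonication only, since cooling also lowers signal.
4. Treat the outermost shell that rises above noise but fits poorly as a rough boundary, because damage often reaches farther.

Cut by this map only if downturns and lesions agreed in step 1.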